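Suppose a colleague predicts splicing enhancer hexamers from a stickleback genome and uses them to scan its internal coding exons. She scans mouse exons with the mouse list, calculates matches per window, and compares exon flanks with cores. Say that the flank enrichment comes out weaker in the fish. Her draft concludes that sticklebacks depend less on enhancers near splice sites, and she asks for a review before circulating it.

The counting is sound, but the species and the list change together. A predicted list can conflict with its own species' exon boundaries, which might weaken apparent enrichment. Whether that happens in stickleback is unknown, so she should check.

She should first compare A and C content between hexamers shared with mouse and those unique to the fish, to locate any unusual subset. Next she needs motif-free trends from exons trimmed to whole codons and halved. For each of 23 amino acid groups, with leucine, arginine and serine split by codon block, she should rank-correlate proportional usage with distance over codons 2 to 34 at each end.

Each group's representation across all hexamer frames is then scored as (observed − expected) / standard deviation, against random sets drawn at genomic codon frequencies.

If scores and trends correlate clearly negatively, her list can stay. A positive or near-zero correlation calls for an additional scan of both species, with the shared motifs as a first choice. Should that change the species difference, her draft should give both results and leave the question unresolved.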